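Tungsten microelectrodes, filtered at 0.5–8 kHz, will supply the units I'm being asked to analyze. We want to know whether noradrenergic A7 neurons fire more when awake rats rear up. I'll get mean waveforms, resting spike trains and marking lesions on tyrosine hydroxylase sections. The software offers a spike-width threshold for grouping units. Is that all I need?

With glass electrodes at 0.3–3 kHz, rat A7 candidates overlap other cells in width and usually lack notches. They stand out when onset-to-trough time exceeds about 1.7 times first-phase duration. Whether our hardware preserves this is uncertain, but if so, that threshold would mix classes.

I'll plot both trough time and the ratio, highlighting regular, roughly 1 Hz units among stained neurons. If the ratio separates them better, I'll cut at its gap and still require that location. If width matches it, width stays. If neither separates, I'll use histology and firing.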